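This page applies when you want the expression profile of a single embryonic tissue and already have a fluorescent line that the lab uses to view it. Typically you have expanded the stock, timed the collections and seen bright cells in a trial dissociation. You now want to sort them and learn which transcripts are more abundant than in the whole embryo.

Sorters collect by brightness, regardless of anatomy. The tracheal enhancer btl, for example, also labels midline, amnioserosa, lateral ectoderm and endoderm, so midline subtraction cannot make its profile tracheal.

1. Image entire embryos at high gain at all collection stages, because overlooked expression gets sorted too.
2. Pilot several gates and measure sorted-to-embryo qPCR ratios for every glowing tissue, because target enrichment alone conceals mixtures.
3. If other tissues' markers rise as much as your target's, validate another enhancer or an overlapping pair of labels, because gating cannot separate equally bright cells.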